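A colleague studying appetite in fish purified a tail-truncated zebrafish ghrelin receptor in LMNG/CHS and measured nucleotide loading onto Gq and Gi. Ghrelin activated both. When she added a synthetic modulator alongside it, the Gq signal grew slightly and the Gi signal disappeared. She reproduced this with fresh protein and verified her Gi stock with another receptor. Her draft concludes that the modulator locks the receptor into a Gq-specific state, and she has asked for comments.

The observation is reproducible, but the conclusion needs a repeat in lipid. Detergent can abolish coupling to one G protein under one ligand condition, even with CHS present and the remaining responses intact. Fresh protein goes into the same micelles, and a working Gi stock says nothing about how they affect this receptor. I recommend the following work.

First, find the temperature at which half of radioligand binding remains after 30 minutes, and stay well below it.

Second, complete the panel, giving each G protein no ligand, ghrelin, modulator and both. Reasonable starting conditions are 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, if stability allows. Titrate the ligands to confirm saturation.

Third, and most important, run that whole panel with the same preparation in lipid, for example 12% bicelles of DMPC:CHAPSO at 2.8:1. Use Dunnett's test to compare each response with the ligand-free value from its own environment, since basal activity may shift.

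Fourth, test cells, using IP1 for Gq and inhibition of forskolin-stimulated cAMP for Gi. Include both ligands together, because that is the condition in dispute. Include the full-length receptor too, because removing a tail can alter one pathway and spare another.

If lipid brings Gi activation back, the paper should report an environment-dependent loss. If Gi stays silent in lipid and cells, ligand-directed selectivity is supported. Should she submit with only the present data, she must name LMNG/CHS and say that the loss may reflect the missing bilayer and awaits testing in lipid.

The evidence behind this concern is limited, and how micelles cause the effect is unproven. Her proposed state may exist, and the lipid panel is the most direct way to learn whether the loss outlasts the micelles.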